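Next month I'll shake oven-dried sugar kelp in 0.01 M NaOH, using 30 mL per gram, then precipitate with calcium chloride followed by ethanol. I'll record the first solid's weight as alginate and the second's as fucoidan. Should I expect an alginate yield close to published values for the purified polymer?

You are naming a quantity after just one of the things that feed it, which makes that one look too large. In DNA-binding assays, free DNA is often scored as released by a protein, although some may simply have been spared from precipitating.

Here calcium brings down other material with the alginate, so expect an inflated figure. A match with published yields would falsely suggest that your extraction works well.

Alkali this weak can give a pellet that is mostly non-alginate, with fucose exceeding mannuronic acid. The overstatement could reach tenfold or more, though the evidence is thin, and your "fucoidan" may contain escaped alginate. Hydrolyse both solids and measure their sugars. Add the recovery-corrected mannuronic and guluronic acid fractions, then multiply by 0.907 and the solid's mass to get its alginate. Until then, write "CaCl₂-precipitated solids, alginate content undetermined".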